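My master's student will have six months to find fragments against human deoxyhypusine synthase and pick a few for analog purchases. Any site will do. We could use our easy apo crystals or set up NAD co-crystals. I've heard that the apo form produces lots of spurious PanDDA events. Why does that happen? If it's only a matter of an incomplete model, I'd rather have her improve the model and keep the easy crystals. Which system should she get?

We know where the events come from. Most arise at the NAD-binding loops, which are disordered when NAD is absent, and others arise at a partly ordered N-terminus. We also know that growing the crystals with NAD orders the loops and yields an interpretable screen.

How much gaps in the model contribute is less clear. They may play a part, but neither completing the model nor grouping similar datasets has been shown to rescue apo data. I wouldn't stake a six-month project on that when a working remedy exists.

Have her supplement the protein, at 20 mg/mL, with 5 mM NAD and set drops with an equal volume of mother liquor. She should still build all that the density allows into her search model, since it is cheap to do. She can then soak, run PanDDA, and buy analogs of the fragments with convincing density. The NAD pocket will be taken, but the entrance tunnel and the rest of the active site remain available. Give her the NAD co-crystals.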